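Dear student,

Two antibody heavy-chain fragments stuck together weigh about 50 kDa, much like the proper heavy–light pair called Fab. Cultured cells can secrete both, and they look alike on gels, although the wrong pair binds no antigen. Purity is overestimated until someone measures the exact mass. Any test merges molecules that agree in the property it sorts by, which brings me to your project.

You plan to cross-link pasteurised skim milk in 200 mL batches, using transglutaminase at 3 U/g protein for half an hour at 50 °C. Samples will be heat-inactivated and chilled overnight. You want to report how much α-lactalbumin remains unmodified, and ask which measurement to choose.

Reversed-phase HPLC will tempt you, but it would recognise α-lactalbumin only by retention time, just as the gel recognises Fab by size. Newly linked proteins could be your wrong pairs, making survival look too good. Unlike those pairs, they are unidentified, so you have no particular mass to search for.

In milk treated this way, whey peaks can swell while the monomers dwindle, probably through co-elution of cross-linked products. Please don't claim preservation from them without a different separation. Prepare 0, 1, 2 and 3 U/g samples with identical heating, plus unheated milk. Run them beside standards on a non-reducing 4–20% SDS gel, measure the α-lactalbumin monomer by calibrated densitometry, and express it relative to the heated, enzyme-free sample.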